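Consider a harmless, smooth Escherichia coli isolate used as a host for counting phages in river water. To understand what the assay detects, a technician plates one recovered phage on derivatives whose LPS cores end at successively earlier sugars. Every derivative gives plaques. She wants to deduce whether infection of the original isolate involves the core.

Each truncation removes both core sugars and O-antigen. Plaques appear if either the original route survives or a newly uncovered protein admits the phage, so universal sensitivity cannot establish core independence.

Separating these possibilities requires holding O-antigen constant. Delete a side-branch gene suited to this core type, analogous to Typhimurium's waaB, and verify the ladder by silver staining. Resistance reversed by complementation implicates that sugar, while sensitivity clears it alone.

Because weak binding can still yield plaques, also measure adsorption on every strain as 1 − (supernatant titre / cell-free control titre). How often routes switch is unknown.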